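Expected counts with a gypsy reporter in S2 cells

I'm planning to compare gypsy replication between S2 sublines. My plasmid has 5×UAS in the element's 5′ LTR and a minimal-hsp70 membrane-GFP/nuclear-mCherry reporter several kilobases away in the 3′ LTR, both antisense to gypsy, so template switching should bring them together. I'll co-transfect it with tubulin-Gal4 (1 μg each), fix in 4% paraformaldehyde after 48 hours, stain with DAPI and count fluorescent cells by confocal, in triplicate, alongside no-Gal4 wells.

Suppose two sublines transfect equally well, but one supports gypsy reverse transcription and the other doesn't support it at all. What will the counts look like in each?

Gal4 activates a minimal hsp70 promoter efficiently when the UAS sites sit close to it. In your starting plasmid they are kilobases away, so the reporter is essentially off. During reverse transcription, strand transfers rebuild each LTR using sequence from both ends of the RNA, placing the UAS beside the reporter and allowing strong expression.

Could Gal4 light up cells without that step? It would have to act strongly across several kilobases, or the plasmid would have to recombine in just the right part of the LTRs. Activation by five UAS sites falls off steeply with distance, and an intact gypsy leader also places an insulator on the direct path between them. A suitable recombination is possible, but it must occur within the short shared sequence between the two insertions and should be uncommon. These routes might give a little dim signal or an occasional bright cell, but both sublines receive the same plasmid at the same efficiency, so they are unlikely to erase the contrast.

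The permissive subline should therefore show a clear minority of cells with green membranes and red nuclei at 48 hours, well below the transfected fraction because only some cells complete reverse transcription in that time. The non-permissive subline should give zero or very few, close to the essentially dark no-Gal4 wells. Score double-positive cells as a percentage of DAPI nuclei, using the same threshold throughout.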